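Calipers closed on a mouse's cheek can report 100 mm³ of tumor where there is almost none. A small tumor lies within muscle, and the jaws span both. Repeating the reading only measures the muscle again, so a trustworthy baseline needs imaging.

Counts of mycobacteria in tap water can swell in a similar way. A disinfectant treatment thins out other microbes before plating, but in stagnant water enough survive to make up most of the colonies. Until colonies are identified, all are scored as mycobacteria. Both methods gather more than their target and then give the whole amount its name.

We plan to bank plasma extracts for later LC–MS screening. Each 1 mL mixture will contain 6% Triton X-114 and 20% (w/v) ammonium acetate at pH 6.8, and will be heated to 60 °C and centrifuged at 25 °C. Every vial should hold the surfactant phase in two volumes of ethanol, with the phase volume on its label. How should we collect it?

Any method that defines the extract as whatever stays in the tube will also count its neighbours, as calipers count muscle and plates count surviving competitors. Here the neighbour is salt solution, and its position has to be learned by observation. At 20–30% ammonium acetate, this system forms three layers, with the surfactant between two aqueous ones. Decanting removes only the top layer. The labels would then overstate the phase volume, too much ethanol would be added, and the bank would hold dilute, salty extracts. Unlike cheek muscle, however, the extra material can simply be taken away.

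1. Spin a pilot plasma tube and locate the viscous middle layer.
2. Decant the upper aqueous layer.
3. Pass a microsyringe to the tube bottom and slowly withdraw the lower aqueous layer.
4. Re-spin to check for remaining aqueous liquid.
5. Measure the surfactant phase, label the vial, and add the ethanol.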